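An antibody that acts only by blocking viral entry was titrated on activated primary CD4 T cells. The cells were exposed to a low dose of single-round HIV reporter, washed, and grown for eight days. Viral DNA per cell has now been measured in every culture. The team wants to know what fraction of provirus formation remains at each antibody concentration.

Write the late count as N(d) = I(d) × R(d), where I is initial integration at dose d and R is the fraction retained during growth. Then N(d)/N(0) = [I(d)/I(0)] × [R(d)/R(0)].

The last factor matters when a treatment silences proviruses, because expressing T cells appear to be outgrown. An entry blocker changes how many cells acquire a provirus but leaves its expression alone. With few cells infected, proportional losses are therefore alike across doses, and the factor is about one. Use the day 8 counts, divide by the untreated value and fit normally.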